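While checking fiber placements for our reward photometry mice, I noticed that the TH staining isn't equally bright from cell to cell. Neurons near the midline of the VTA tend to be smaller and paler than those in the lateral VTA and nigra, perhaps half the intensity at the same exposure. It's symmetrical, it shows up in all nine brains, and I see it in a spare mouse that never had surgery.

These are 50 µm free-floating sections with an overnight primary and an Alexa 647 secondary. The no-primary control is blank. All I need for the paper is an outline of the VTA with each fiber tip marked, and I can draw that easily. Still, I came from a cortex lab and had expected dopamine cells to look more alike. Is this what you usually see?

Yes, that's the normal pattern. Dopamine neurons near the midline, particularly in the interfascicular and rostral linear nuclei, tend to be smaller and express less TH than those in the lateral VTA and substantia nigra pars compacta. A roughly twofold difference in brightness is unsurprising, and seeing it symmetrically in every brain, including the unoperated one, is just what you'd expect from anatomy. These cells are quite diverse, differing in projection targets, firing properties and glutamate co-release as well.

Your staining needs no changes. When drawing the outline, include the pale medial cells, since following only the brightest signal would trim off part of the VTA. Set the display contrast so that they remain visible, and use the medial lemniscus, fasciculus retroflexus and interpeduncular nucleus to match each section to its atlas level.

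Mark each tip on the section where the track reaches deepest. One representative TH image alongside atlas outlines showing all nine tips will do nicely for the paper.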